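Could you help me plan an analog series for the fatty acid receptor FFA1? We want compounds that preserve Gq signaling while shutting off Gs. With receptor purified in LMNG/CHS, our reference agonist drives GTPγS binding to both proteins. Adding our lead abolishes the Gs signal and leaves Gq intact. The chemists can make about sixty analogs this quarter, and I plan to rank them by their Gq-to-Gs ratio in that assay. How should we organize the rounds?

Retest the lead with the receptor in lipid before commissioning any analogs. Your ranking depends on the missing Gs response, and detergent can erase a single response under a single ligand condition, even with CHS present and Gq working. You could spend the quarter optimizing a property that exists only in micelles. How often this happens is unknown, but checking costs little.

Split one preparation between LMNG/CHS and 12% bicelles of 2.8:1 DMPC:CHAPSO. At a temperature where the receptor is stable, assay Gq and Gs with vehicle, reference agonist, lead and both, at saturation. Apply Dunnett's test against each environment's vehicle. Then measure IP1 and cAMP under those four treatments in cells expressing full-length FFA1.

If the combination leaves Gs silent in lipid and cells, begin synthesis in small rounds and confirm each round's best compounds in cells. If Gs activation reappears in lipid, the lead's apparent selectivity depends on its surroundings. In that case, drop the detergent ranking and rescreen your existing compounds in lipid for a better starting point.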